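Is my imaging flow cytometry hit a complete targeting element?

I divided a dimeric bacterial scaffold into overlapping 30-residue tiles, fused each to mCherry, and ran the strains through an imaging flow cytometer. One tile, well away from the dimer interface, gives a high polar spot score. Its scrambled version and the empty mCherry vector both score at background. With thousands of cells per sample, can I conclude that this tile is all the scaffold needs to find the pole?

Not yet, however many cells you image. Weak mCherry self-association may substitute for the missing dimer interface, and your negative controls would score at background either way. Put the tile on monomeric superfolder GFP (V206K) and on two dimerizing variants (V206A and N149Y). Match linkers and protein levels, include the free tags, and compare the fraction of fluorescent cells with spots. Spots with V206K mean that no added dimerizer is needed. Spots with only the two dimerizing fusions mean that the tile is sufficient when dimerized. Nobody knows how often mCherry misleads, so check your hit directly.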